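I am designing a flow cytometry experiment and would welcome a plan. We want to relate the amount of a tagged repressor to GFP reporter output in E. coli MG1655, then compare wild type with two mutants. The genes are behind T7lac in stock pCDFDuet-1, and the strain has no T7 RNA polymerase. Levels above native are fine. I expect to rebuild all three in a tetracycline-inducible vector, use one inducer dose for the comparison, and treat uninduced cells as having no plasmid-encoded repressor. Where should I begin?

Rebuilding is the standard response to a T7 promoter in such a host, but it assumes that the present plasmids cannot do the job. In E. coli U65, which likewise lacks T7 polymerase, a modified pRSFDuet-1 produces the transcription factor RutR above native levels, with the amount set by IPTG. It is an open question whether that carries over to your vector, strain and repressor. If it does, you would be replacing constructs that are already adjustable. The cytometer cannot decide this alone, because GFP reflects both the amount of repressor and its activity.

1. Grow MG1655 with the wild-type plasmid at 0, 3, 10, 100 and 1000 µM IPTG, in your cytometry medium. Collect every culture at OD600 0.6.
2. Immunoblot for the tag beside an empty-vector sample, and divide each band by total protein in its lane. To place these levels against native, add a strain with the same tag on the chromosomal gene.
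3. Keep the plasmid if the signal rises over a useful range. A flat signal will not serve your dose-response curve. In that case, or if protein is absent, too weak or already excessive without IPTG, proceed with the new vector.
4. Blot both mutants, whichever vector you use. Some N-terminal RutR variants are reduced or undetectable in the U65 system, and a comparable drop in yours would look like poor repression.
5. If you keep the plasmids and levels differ, first try the weaker construct at 1 mM IPTG against the stronger at 0, 3, 5, 10 and 15 µM. Select the matching pair by blot.
6. Run empty-vector cells through the cytometer at every assay dose. They reveal effects of IPTG itself and give a true baseline, since uninduced cells may contain plasmid-encoded repressor.

Start with the pilot blot, and compare GFP distributions only between cultures with similar repressor levels.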